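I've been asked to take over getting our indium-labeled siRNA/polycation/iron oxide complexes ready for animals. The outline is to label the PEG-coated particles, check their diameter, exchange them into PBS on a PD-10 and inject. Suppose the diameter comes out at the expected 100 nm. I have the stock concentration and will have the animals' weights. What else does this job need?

That diameter won't describe my syringe contents, because these complexes come off the column with an extra, micron-sized population that could lodge in lung capillaries. I need to push the pooled fractions through a sterile 0.22 µm filter, which removes it and returns about four fifths of the material.

The stock concentration won't apply after all that dilution and loss, either. I'll assay the filtrate and divide each animal's required amount, dose per kilogram times weight, by that result to get its volume.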